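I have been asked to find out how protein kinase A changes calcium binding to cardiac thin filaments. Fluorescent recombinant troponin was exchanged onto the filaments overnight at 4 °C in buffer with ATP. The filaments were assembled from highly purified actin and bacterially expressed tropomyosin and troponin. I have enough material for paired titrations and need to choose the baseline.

Could the troponin have gained phosphate overnight? That can happen in freshly skinned muscle, probably because the tissue brings its own kinases into the ATP-containing bath. My filaments were built from purified proteins, so they bring neither tissue kinases nor phosphorylated native troponin. ATP cannot do the job alone, and a phosphatase step would gain me nothing.

I will take the exchanged filaments as my unphosphorylated baseline. I will split the batch, incubate the halves with and without protein kinase A, titrate both with calcium and subtract their fitted pCa50 values.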